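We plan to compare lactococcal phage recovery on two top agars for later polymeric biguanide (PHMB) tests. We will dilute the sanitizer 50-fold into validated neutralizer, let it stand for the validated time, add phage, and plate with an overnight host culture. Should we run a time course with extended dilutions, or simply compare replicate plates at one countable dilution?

Counts mislead when several units travel as one. In single-cell sequencing, for instance, some apparent hybrid cells are probably two neighbours stuck together. Active PHMB can likewise bind intact phages into clumps that each give one plaque, exaggerating kill. That is why efficacy tests need titers compared across times and dilutions, even with a validated neutralizer.

For that to happen, though, phage must encounter active sanitizer, and yours goes in after neutralization is complete. There is no exposure for a time course to follow, and both agars receive the same suspension. Take your second option: plate equal volumes of one countable dilution in replicate, and compare the mean counts.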